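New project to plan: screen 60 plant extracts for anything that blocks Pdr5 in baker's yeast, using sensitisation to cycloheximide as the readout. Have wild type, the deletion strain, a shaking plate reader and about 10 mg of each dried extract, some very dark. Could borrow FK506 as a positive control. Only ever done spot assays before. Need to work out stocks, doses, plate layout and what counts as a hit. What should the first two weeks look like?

Spend week one establishing doses. Dissolve extracts at 20 mg/mL in DMSO. Titrate cycloheximide twofold from 1 µg/mL to about 0.002 against both strains in 150 µL YPD, starting at OD600 0.05 and shaking at 30 °C for 24 hours. Choose a dose that spares wild type but stops the deletion, and confirm that 10 µM FK506 sensitises wild type.

In week two, screen at 50 and 200 µg/mL, with and without cycloheximide, on two days. Match DMSO at 1%, fill edges with medium, and put vehicle, FK506 and deletion controls on every plate. Subtract cell-free extract blanks for colour.

Call hits below 30% growth with cycloheximide and above 80% without. Retest in the deletion at an equally mild cycloheximide dose, where true Pdr5 blockers should add little.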